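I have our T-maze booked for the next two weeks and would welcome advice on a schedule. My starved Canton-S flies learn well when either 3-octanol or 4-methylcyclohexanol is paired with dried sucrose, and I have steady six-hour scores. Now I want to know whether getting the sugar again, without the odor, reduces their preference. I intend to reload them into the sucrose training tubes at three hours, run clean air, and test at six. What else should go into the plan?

Change where they get the second helping. Offer it in agar vials like those they starve in, with no added odor. Sucrose in maze tubes tends to leave learned approach intact, whereas sucrose in housing vials reduces it and can remove it altogether. Your current schedule could therefore spend two weeks missing the effect.

1. Keep flies before and after training in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Line matching agar vials with dried sucrose paper, or plain paper for controls. Stay with sucrose, since arabinose and ordinary food are not substitutes. Store the vials away from odorants, because a novel odor accompanying the sugar protects the original memory.
3. Three hours after training, tip the groups into their lined vials for five minutes. Handle them in parallel and alternate which goes first.
4. Move them back to sugar-free agar, then test in the maze at six hours.
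5. Score each test as rewarded-odor choices minus other-odor choices, divided by all choices. Average an octanol-rewarded set and a methylcyclohexanol-rewarded set for one replicate, and collect at least ten per condition.
6. Include one group given ordinary food for five minutes and another given sucrose three hours before training. Both should remember as well as the plain-paper controls, which argues against simple fullness.

If controls remember but sugar does nothing, check the vials and stray smells before calling the memory resistant.

Nobody knows which feature of the vial matters. It works even for flies trained in vials, so a change from the training surroundings is not the explanation. The evidence comes from one laboratory, and you can check it by keeping your maze treatment, with its own plain-paper control, as an extra comparison. Report any loss as reduced expression, since a neural trace can remain.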